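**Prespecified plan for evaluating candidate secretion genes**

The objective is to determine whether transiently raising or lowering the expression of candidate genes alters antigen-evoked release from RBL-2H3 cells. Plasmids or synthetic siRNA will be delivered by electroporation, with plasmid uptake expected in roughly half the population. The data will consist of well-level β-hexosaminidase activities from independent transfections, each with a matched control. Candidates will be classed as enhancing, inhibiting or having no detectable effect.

**Population to be analyzed.** Measurements will be made on cells surviving 0.6 mg/ml G418 applied 24–48 hours after the pulse. In an unselected culture, unmodified cells secrete alongside modified ones and pull each estimate toward zero. A single day of selection can reduce the plasmid-negative share from about a half to about a tenth while transient expression lasts.

**Preparation.** All vectors will encode mammalian neomycin resistance, and siRNAs, including the control, will be co-delivered with an empty resistance vector. Each cuvette will hold about 6 million cells, 600 µl DMEM and 25–50 µg plasmid, with initial settings of 250 V and 950 µF. Cell input will be at least doubled until yields are known. Cultures will spend 24 hours in complete medium before G418 is added to test and control arms alike. At 48 hours, dead cells will be washed out, and equal viable numbers will be replated, IgE-sensitized and challenged.

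**Qualification.** Rapid enrichment is unexplained, and its support is confined to one laboratory, line and dose. We will therefore first transfect an EGFP resistance plasmid and determine live positive fractions by flow cytometry in unselected (p) and selected (q) cultures. Expected recovery, p/q, will be checked against cell counts. Inadequate purity will trigger a G418 titration in electroporated cells on the same schedule. Western blotting must confirm a rise in transgene product per microgram of lysate.

**Endpoint.** Fractional release will equal S/(S + L), where S and L are supernatant and lysate activities. Each construct will have its own unstimulated wells. Differences from matched controls will be estimated with confidence intervals, taking the transfection as the unit of replication.

**Interpretation.** A valid run requires antigen-responsive selected controls with low spontaneous release, normally less than 3%. No candidate will be classed as having no detectable effect unless an established enhancer works under identical conditions. Remaining negative cells will still attenuate estimates slightly, and probably more so after inefficient transfections.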